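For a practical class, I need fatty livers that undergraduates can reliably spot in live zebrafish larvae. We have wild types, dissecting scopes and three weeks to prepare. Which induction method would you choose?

I'd feed 4% cholesterol twice daily from 5 to 13 dpf, then fast the larvae in clean water for 48 hours before class. Most livers then look dark, whereas a one-day fast leaves more of them clear. It takes some husbandry but avoids the yolk, so breed now, staggering clutches to check the timing in your stock. Equally fasted normal diet siblings should stay clear.

A quicker option is 2% ethanol for 32 hours, starting at 4 dpf. It is cheap, well established and needs no feeding. Expect steatosis in roughly half to two thirds by staining, with fewer obvious alive, so preselect the class specimens.

- At 96 to 98 hpf, transfer larvae into 2 ml ethanol plus 98 ml embryo medium, at about one larva per ml and 28 °C.
- Seal dishes to limit evaporation, and keep untreated siblings separately.
- Treat three times the number you need. Pick larvae with enlarged, darker livers, discarding badly swollen or bent ones.

For either method, rinse, anaesthetise in 0.016% tricaine and mount left side up in 3% methylcellulose under transmitted light.

Give students a labelled photograph and paired controls, because residual yolk is easily mistaken for liver. The ethanol exposure ends eight hours later in the day than it starts, so an early start suits an afternoon class.

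Pilot ethanol in week one and the diet on your earliest clutch, confirm with Oil Red O and ask a colleague to sort live larvae blind. Keep stained pilot specimens as a dependable backup.

Both methods go beyond 5 dpf, so check that your animal approval covers teaching.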